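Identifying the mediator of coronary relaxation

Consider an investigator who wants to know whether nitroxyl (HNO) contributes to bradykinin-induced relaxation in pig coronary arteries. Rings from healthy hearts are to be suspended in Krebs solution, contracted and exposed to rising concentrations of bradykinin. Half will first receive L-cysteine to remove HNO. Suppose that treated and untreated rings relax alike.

To conclude that HNO plays no part would be to trust a scavenger that may not have worked. In healthy rat mesenteric arteries bathed in chelator-free Krebs, a five-minute pretreatment with 3 mM cysteine does not inhibit Angeli's salt, an established HNO donor. Including EDTA restores the effect. Diabetic arteries show it even without EDTA, so one group cannot validate the test for another.

Because the rescue is not established for pig vessels or endogenous HNO, the coronary preparation needs its own check. Prepare all buffer with EDTA, adjusting from a customary starting value of about 26 µM. Using the same buffer and group of animals, record complete Angeli's salt curves with and without 3 mM cysteine. Reduced potency or a reduced maximum each qualifies as inhibition. If neither appears, the assay is failing to detect a known donor.

Once the control succeeds, judge bradykinin by the same two measures, taking inhibition as evidence for HNO that falls short of proof. An uncontrolled negative from chelator-free buffer is inconclusive, and the experiment should be repeated as described.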